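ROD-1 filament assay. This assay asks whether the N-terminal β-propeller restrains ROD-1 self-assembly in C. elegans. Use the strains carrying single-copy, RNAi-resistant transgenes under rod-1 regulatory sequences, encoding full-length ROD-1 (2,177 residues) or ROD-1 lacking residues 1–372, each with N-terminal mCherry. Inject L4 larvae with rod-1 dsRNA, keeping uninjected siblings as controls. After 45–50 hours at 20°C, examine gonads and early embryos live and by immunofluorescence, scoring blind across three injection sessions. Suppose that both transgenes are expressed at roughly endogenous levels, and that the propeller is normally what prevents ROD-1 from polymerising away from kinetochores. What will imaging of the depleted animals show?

A misleading positive could arise if mCherry made the truncated protein stick together. The full-length control would not fully expose this, because a tag could matter only once the propeller was gone. However, mCherry is essentially monomeric, expression is near endogenous levels, and both proteins carry the same tag. To create long filaments, it would have to supply repeated, ordered contacts, whereas ROD-1 belongs to a complex already built to polymerise into the kinetochore corona. The tag might shift the assembly threshold slightly, but it is unlikely to be the cause.

A misleading negative could arise if endogenous ROD-1 survived the injection and restrained the mutant in mixed complexes. The resistant transgenes would remain fluorescent, so imaging them would not reveal poor depletion. Yet 45–50 hours of egg production normally clears most pre-existing protein from the germline, making enough residual ROD-1 to suppress assembly unlikely.

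The deletion might also remove something needed for assembly, since the propeller contributes to Zwilch binding and kinetochore recruitment. Loss of kinetochore targeting would not itself prevent polymerisation elsewhere, however. The long helical scaffold remains, the protein accumulates normally, and the propeller is taken to be the normal barrier to ectopic assembly.

Depleted animals expressing ROD-1 lacking residues 1–372 should therefore show ectopic mCherry-positive filaments, probably on the micrometre scale, in the gonad, oocytes and early embryos, both live and after immunostaining. Depleted animals expressing full-length ROD-1 should show largely diffuse protein with normal recruitment to kinetochores during division, and no comparable widespread filaments. Uninjected truncation siblings may show fewer filaments or none, because endogenous ROD-1 can compete for partners or restrain mixed assemblies.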